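Whenever the rule for keeping things is related to what you are measuring, applying that rule changes your answer.

Ecologists test maps of a species' ancient range against fossil sites, and often drop sites with few identified species. But those can lie mostly where the map predicts absence. Out go many easy correct predictions, and the unchanged map scores worse at recognising absence.

Health researchers inherit a similar rule from accountants. If people who die of heart attacks in the emergency department are billed as outpatients, an inpatient database loses some of its gravest cases, and mortality appears lower. Neither exclusion is a random one.

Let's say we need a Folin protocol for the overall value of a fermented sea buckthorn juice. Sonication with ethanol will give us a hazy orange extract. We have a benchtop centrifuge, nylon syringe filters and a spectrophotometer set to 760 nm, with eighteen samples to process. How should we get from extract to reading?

We will have to exclude something, since haze scatters light, and we risk excluding signal along with the nuisance. The particles are our sparse fossil sites or emergency patients, although only the logic carries over. They probably bear reactive compounds. Remove them at the outset, by membrane or by hard spinning, and this juice looks roughly a fifth to a third weaker.

Fortunately, we have an option those analysts lack, which is to collect the contribution and then discard its source. So put the reaction ahead of the clarification. Shake up the extract before pipetting, and develop the colour with the solids still in the tube. Filter through 0.22 μm Nylon 66 immediately before reading. Stagger your eighteen samples so that slow filtration doesn't lengthen some reactions, and give standards and blanks the same treatment.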